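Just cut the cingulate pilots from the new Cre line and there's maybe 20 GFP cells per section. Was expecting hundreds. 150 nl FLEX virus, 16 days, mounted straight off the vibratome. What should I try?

Stain for GFP before changing anything, because native fluorescence at 16 days can badly undercount cells. Use spare sections or float the mounted ones off, and try chicken anti-GFP at 1:1000 overnight with a far-red secondary. Then work through these:

1. If hundreds appear, expression was just weak. Wait three to four weeks next time.
2. If cells stay sparse but are spread widely, the line may express little Cre in cingulate, even if it's dense elsewhere. Check the Allen characterization images if available, or run Cre RNAscope, and re-genotype these mice. Some layer-specific lines, such as Ntsr1-Cre, can also label a different layer in medial prefrontal cortex. This varies between labs, so check yours with calbindin and Ctip2 counterstains.
3. If cells hug the track or sit off target, suspect delivery, since virus is easily lost into the midline fissure. Check the whole series, then try 300 nl at 50 nl per minute and wait ten minutes before withdrawing.
4. If this aliquot also disappoints in a proven Cre line, use a fresh one at around 5 × 10^12 vg/ml.

If staining doesn't settle it, inject two mice with the FLEX virus plus a dilute Cre-independent red virus, in both cingulate and a region where the line is known to work. Poor red means delivery, while good red with little green at either site suggests the FLEX stock. Plentiful green only at the control site means you need another driver, or retrograde Cre from a projection target.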